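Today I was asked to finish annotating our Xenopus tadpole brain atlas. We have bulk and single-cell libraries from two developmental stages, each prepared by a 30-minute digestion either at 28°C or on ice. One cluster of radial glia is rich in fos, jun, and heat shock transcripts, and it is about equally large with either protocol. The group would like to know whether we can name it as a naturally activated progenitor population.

I can't name it yet, because every one of those cells went through a digestion. Ice slows transcription, but cells can still switch on heat shock genes there, along with genes specific to cold. Both protocols could have produced this cluster. The evidence for that concern is narrow, so I need to see directly what our own cells make during preparation.

I'll put 10 mM 4-thiouridine in the buffers for the 30 minutes, under foil, and avoid running longer at that dose. Each stage and temperature needs replicates. Unlabeled digests will give me background errors and tell me whether the label shifts expression, in which case I'll titrate down. If feasible, I'll also label intact tadpoles for 30 minutes and homogenize their brains at once, though injecting them may itself be stressful.

Bulk RNA gets 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes. Cells get 80% methanol, then 10 mM iodoacetamide overnight at room temperature. I'll quench both with DTT before making libraries.

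I'll accept T-to-C calls with quality of at least 20, masking bulk positions with under ten reads or over 25% mismatches so that our frogs' variants don't pass for label. A gene's rate is its conversions over all its reference Ts sequenced. Anything five or more standard deviations above the across-gene mean gets checked against the controls. If it is also high in intact tadpoles, it may just turn over quickly.

Then I'll drop molecules with two or more conversions, recount, and recluster without touching the settings, trying other cutoffs too. Regressing out a stock gene list could erase real activation. If the cluster dissolves, we probably made it. If it holds, I'll still note that some new molecules escape labeling, and that I haven't measured earlier stress, degradation, or lost cells.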